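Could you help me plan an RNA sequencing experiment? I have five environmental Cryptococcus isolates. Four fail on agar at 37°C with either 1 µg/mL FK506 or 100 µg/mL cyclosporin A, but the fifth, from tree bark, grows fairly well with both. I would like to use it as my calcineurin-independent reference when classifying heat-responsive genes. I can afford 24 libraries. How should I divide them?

Plates like yours arise after each drug enters the cell, escapes export and binds its own partner, FKBP12 or cyclophilin A. Both routes can underperform in one isolate, so your reference may still depend on calcineurin. I would expect a knockout to fare worse.

Before sequencing, obtain two independent catalytic subunit knockouts in the bark isolate and one sensitive isolate, preferably with native-locus complements. Plate fivefold dilutions on vehicle and both drugs at 24°C and 37°C for 48 hours. Judge dependence from untreated knockout versus untreated parent, discounting defects at 24°C. Knockouts weaker than drugged parents suggest leftover activity, whereas drug effects on knockouts suggest other targets. Give warm plates 48 hours at 24°C to check survival.

Even if the bark knockouts grow somewhat, follow triplicate shaken cultures at both temperatures for up to 96 hours. They may prove just as impaired there. Evidence for this pattern is slim, so let these checks decide.

Then sequence two backgrounds, two genotypes and two temperatures in triplicate, sampling before viability falls.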